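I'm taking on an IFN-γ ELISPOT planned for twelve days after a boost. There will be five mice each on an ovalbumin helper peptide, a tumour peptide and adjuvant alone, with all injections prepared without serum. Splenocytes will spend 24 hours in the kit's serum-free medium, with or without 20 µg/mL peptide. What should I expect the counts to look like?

Any prediction assumes that leaving out my stimulus leaves the cells unstimulated, yet they'll be bathed in a complex supplement. When the surroundings offer a substitute, the blank climbs and the deliberate addition gets too little credit. Engineered bacteria fed yeast extract make almost as much butanediol without their intended feedstock, acetate, because the extract feeds production too.

My yeast extract could be the kit medium, since serum-free needn't mean protein-free. Such a medium can stimulate cells from one immunization group alone, probably by cross-reactivity, and ovalbumin helper peptide is a known instance, though on thin evidence. So I could see busy no-peptide wells in some or all of those mice beside two clean groups. That would look like lingering activation in vivo, and subtraction might understate recall. Serum-free injections don't exclude it.

To find out, I'll divide every spleen between kit medium and RPMI containing only 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics, which is enough for 24 hours. The RPMI arm must use it for resuspension and peptide dilution too. I'll plate 400,000 cells with no, irrelevant or matching peptide. If the medium is responsible, background should fall in RPMI while the specific response remains, and I'll use RPMI for all three groups.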